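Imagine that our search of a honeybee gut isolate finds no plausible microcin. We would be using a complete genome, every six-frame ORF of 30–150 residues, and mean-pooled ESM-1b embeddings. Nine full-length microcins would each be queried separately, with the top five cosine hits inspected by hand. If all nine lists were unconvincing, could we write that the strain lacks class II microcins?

Those nine searches share one way of measuring resemblance, and it omits magnitude. Repeated tests with a common blind spot can all fail together, so their agreement adds little assurance.

In a genome's worth of ORFs, cosine can rank unrelated peptides above a true microcin for every query, probably because the omitted vector length would help separate them. You could therefore publish an absence for a strain that has the gene.

Rerun with Manhattan or Euclidean distance on vectors that haven't been normalized. The advantage isn't consistent across laboratories, so verify that this exact pipeline retrieves known microcins in the top five against a whole genome, excluding self-matches. Also look for the conserved exporter, which would suggest an overlooked peptide. If the control passes and both searches remain empty, write "not detected".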